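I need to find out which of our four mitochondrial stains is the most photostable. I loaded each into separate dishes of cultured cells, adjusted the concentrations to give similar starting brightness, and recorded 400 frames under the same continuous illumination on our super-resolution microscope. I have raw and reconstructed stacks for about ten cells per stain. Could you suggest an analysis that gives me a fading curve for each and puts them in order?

Measure intensity inside the mitochondria in every frame, and plot it beside the whole-cell curve. Light damages mitochondria, and dyes such as MitoTracker Red can escape into the endoplasmic reticulum (ER), where they keep fluorescing. A cell outline still counts that light, even after background subtraction, so a leaky stain can brighten at first and wrongly win your ranking.

1. Check whether reconstruction rescaled the frames. If so, take intensities from averaged raw images.
2. Draw a fixed outline around each cell and a cell-free region nearby.
3. In Fiji, lightly smooth a duplicate stack and apply an Otsu threshold recalculated for each frame, using one rule for all stains. This step matters most. Mitochondria move out of a fixed mask, and a fixed threshold drops fading pixels and understates loss.
4. Inspect early, middle and late masks. If they miss dim mitochondria or include ER, end the curve there or segment an independent mitochondrial marker.
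5. On unfiltered images, record mean intensity in the mask (M), whole cell (C), cytoplasm outside a slightly dilated mask (O), and background (B).
6. Plot retention at frame n, [M(n) − B(n)]/[M(1) − B(1)], with the equivalent for C. Rank the stains by frames to 20% mitochondrial loss, and give final retention too, since they may separate late.
7. Score off-target signal as (O − B)/(M − B). A rising ratio, early brightening, or whole-cell retention above mitochondrial retention suggests redistribution. Confirm it with line profiles in cells expressing an ER marker.
8. Score swelling separately on the reconstructions, as frames until the full width at half maximum across mitochondria reaches 125% of its starting value.

The mask and ratio are not validated standards, so check that modest threshold changes preserve your ranking. Retention measures usable signal, combining bleaching, leakage and dilution by swelling. For bleaching alone, test immobilized dye.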